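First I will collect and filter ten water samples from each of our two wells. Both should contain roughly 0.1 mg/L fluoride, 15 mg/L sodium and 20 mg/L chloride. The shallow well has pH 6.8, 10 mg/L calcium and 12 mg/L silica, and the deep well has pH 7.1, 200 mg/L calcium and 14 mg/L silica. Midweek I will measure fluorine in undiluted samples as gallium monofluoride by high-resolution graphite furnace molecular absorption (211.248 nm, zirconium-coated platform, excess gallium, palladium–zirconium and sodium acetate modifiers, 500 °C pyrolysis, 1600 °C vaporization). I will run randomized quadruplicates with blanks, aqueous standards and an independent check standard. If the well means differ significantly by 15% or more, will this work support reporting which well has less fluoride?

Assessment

Fluoride at 0.1 mg/L is about 5 µM, and the instrument sees only the fraction that becomes gaseous gallium monofluoride. Aqueous standards give the right concentration if that fraction is the same in clean water and in both wells. Sensitivity should be ample, so my concern is whether the two waters convert fluorine equally.

Chloride can tie up gallium, but 20 mg/L is modest, gallium is in excess, and both wells contain the same amount. Sodium also matches and is added in the modifier anyway. The pH gap of 0.3 should vanish once the reagents are mixed in and dried, and silica at 12 versus 14 mg/L is too similar to plausibly open a 15% gap.

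Calcium, however, differs twentyfold. The shallow well has 0.25 mM and the deep well 5 mM, or roughly 50 versus 950 calcium atoms per fluorine. As the droplet dries, calcium can trap fluoride as calcium fluoride, which is not very volatile at 1600 °C. In the vapor, calcium monofluoride has a bond nearly as strong as gallium monofluoride's. Excess gallium helps, but the same dose faces twenty times more competitor in the deep water, with no dilution to soften the effect. That well could therefore read low even with identical fluoride.

Would the controls reveal this? Blanks, aqueous standards and a clean check standard lack that calcium load, so all could pass. Randomization handles drift, while ten samples in quadruplicate would simply make a consistent bias more statistically convincing. I cannot calculate the suppression from these numbers, but 15% or more is quite plausible.

As planned, the work would not support reporting which well has less fluoride, and I am fairly confident that calcium is a serious enough risk to change the calibration. I would use fluoride standard additions in each well's water, staying within the linear range, and name the lower well only if the difference still meets your threshold after that correction.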